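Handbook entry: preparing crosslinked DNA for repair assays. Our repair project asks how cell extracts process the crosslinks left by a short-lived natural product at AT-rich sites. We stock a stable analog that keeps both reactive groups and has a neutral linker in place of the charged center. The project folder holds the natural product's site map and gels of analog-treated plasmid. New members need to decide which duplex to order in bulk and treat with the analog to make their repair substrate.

Establish where the analog reacts before placing the order, because it may barely touch the native site. A cationic hydrogen-bond donor is drawn to the AT-rich minor groove and clashes with guanine amino groups. Removing it both weakens native binding and opens up GC sites, which can reverse the preference. Plasmid gels cannot reveal this, since a plasmid offers many kinds of site.

1. Order small amounts of matched duplexes with one candidate site each, because overlapping sites inflate yield. Include single and double GC substitutions at central, reacting and flanking positions, since one change may be tolerated where two are not.
2. Treat the whole panel with both agents. With only the native site as a positive control, an active analog could look dead. If the natural product cannot be isolated, use producing cells alongside an isogenic nonproducer.
3. Match pH and buffer where possible, and check which chemical forms the analog stock contains. Evidence for reversal rests on one analog, and these factors may have contributed.
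4. Set a subsaturating exposure on each agent's best substrate, because saturation hides preferences.
5. From denaturing gels, calculate crosslinked intensity divided by the sum of crosslinked and uncrosslinked intensities. Rank duplexes within each agent, since effective doses differ.
6. Locate the reacting bases by heat depurination, piperidine cleavage and fragment analysis. Include duplexes with no crosslink band, which may carry adducts on one strand.
7. Check the intact crosslinked duplex's added mass against the proposed adduct. This tests composition but cannot separate isomers.

Order in bulk only if rankings and reacting bases agree, including at sites the natural product rejects. Otherwise, prepare the substrate with the natural product, or report the work as repair of the analog's own lesion.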